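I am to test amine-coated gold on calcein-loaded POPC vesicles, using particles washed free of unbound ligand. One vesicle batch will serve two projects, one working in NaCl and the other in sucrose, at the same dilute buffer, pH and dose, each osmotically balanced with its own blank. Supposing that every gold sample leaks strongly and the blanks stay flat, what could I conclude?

Free ligand would be the obvious suspect, but the washing deals with that. I would also be relying on quiet controls in concentrated media, whose ingredients can affect a sample while sparing its control. Ordinary salt, for unknown reasons, can stop an engineered light-harvesting protein assembling without calcium while leaving the wild type untroubled.

Likewise, citrate-stabilised gold releases calcein in saline but scarcely in sucrose, so saline alone overstates its independent effect. For that explanation to apply, leakage would have to depend on the NaCl. My supposed result includes strong release in the sucrose samples, which have none added.

I could therefore take the ordinary reading without further runs. I would report percentage release against each blank and Triton maximum, and conclude that these particles permeabilise the vesicles without requiring added salt.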